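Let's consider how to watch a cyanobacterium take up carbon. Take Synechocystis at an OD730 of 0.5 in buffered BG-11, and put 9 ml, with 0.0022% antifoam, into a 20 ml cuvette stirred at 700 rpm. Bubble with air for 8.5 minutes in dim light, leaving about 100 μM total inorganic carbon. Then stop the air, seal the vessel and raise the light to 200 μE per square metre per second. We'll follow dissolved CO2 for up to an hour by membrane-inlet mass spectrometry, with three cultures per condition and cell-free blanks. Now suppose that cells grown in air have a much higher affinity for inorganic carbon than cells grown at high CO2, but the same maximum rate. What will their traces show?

We will see dissolved CO2 fall in both cultures, but the air-grown cells will draw it down sooner and further. Their trace will drop steeply and flatten only near the bottom, while that of the high-CO2 cells will bend earlier into a long tail. The blanks will show only slight drift as the inlet consumes gas.

The shapes follow from saturation kinetics. Air-grown cells have induced their high-affinity CO2 and bicarbonate uptake systems, so they keep working near their maximum until little carbon remains. At this density, we might expect depletion in roughly tens of minutes. High-CO2 cells slow down while much more is left. Since 100 μM may already be below saturation for them, they can be slower from the outset despite having the same maximum rate.

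We might wonder whether oxygen trapped in the sealed vessel will inhibit fixation, but the carbon supply limits how much can form. At about one O2 per carbon fixed, we add roughly 100 μM to the 250 μM or so already present, and less if it escapes into a headspace. That modest rise is too small to upset the comparison in cells that concentrate CO2 around Rubisco, and both cultures face the same ceiling.

We can therefore read the slowing as carbon limitation, with the higher-affinity cells reaching half their maximum rate at a much lower carbon concentration.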